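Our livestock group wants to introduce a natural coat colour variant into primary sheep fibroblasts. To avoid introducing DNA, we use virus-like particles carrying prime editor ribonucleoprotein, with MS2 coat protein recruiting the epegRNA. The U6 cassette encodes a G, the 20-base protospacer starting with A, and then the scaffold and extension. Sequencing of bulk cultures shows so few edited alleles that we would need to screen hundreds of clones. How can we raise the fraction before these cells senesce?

The first thing I would change is the G in front of your protospacer. It is meant to help transcription, but it probably also hinders loading of a guide that already binds Cas9 rather weakly. Your fibroblasts cannot replenish what the particles bring. At some sites, that one base leaves only a third to a fifth of the achievable editing.

1. Build the native 20-mer beginning with A, plus a 20-mer in which G replaces that A. Verify that neither cassette contributes a further G.
2. Give each guide a single MS2 hairpin in scaffold stem-loop 2, since more copies can lower editing.
3. Prepare particles for these and your existing design together, concentrating them identically.
4. Treat replicate fibroblast wells over a range of matched particle doses, and harvest around day three.
5. Score the fraction of all aligned reads that carry the correct edit without indels, and choose the best design below the plateau.

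Support comes from a handful of targets, and the gain depends on sequence. Confirm it in your bulk cultures before picking clones.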